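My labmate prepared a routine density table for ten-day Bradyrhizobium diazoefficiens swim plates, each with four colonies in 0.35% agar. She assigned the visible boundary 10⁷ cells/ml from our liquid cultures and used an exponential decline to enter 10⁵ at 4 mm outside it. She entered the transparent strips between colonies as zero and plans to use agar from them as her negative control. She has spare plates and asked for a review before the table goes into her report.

The clear-agar entries need replacing with measurements. The 4 mm value is likely to be nearer 10⁷ CFU/ml, and the strips marked zero may contain about 10⁸. Her negative control must come from a separate, uninoculated plate.

The calculation assumes that cells show up as readily in agar as in liquid and thin out steeply past the boundary. However, a shallow, cloudy gel can disguise dense populations, and motile cells seem to advance beyond visible growth.

On the spare plates, she should sample inward from distant agar through several measured positions to the strips, boundary and centre. Each 100 µl sample goes into 900 µl of sterile diluent for a 30-second vortex, a 10-minute shake and a final vortex. Triplicate 20 µl drops should cover 10⁻² to 10⁻⁶, and reach 10⁻⁸ for visible growth. After about five days, density is the mean count divided by 0.02 ml and by the total dilution, first tube included.

My expected values rest on a single strain, so she should report her own counts and sample farther out if the last position still yields colonies.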